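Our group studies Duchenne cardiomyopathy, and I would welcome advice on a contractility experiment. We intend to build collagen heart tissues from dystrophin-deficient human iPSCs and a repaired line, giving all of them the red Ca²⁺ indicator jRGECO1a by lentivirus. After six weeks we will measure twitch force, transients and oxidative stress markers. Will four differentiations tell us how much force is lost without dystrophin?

Four may be enough, depending on your variability, but no number of batches will reveal an indicator effect if every tissue carries it. In phospholamban p.Arg14del tissues from one genetic background, about a month of GCaMP6f improves force and several stress markers, making the disease look milder. Your disease and indicator are different, so take that as grounds for a check.

Split both lines in each batch three ways: untransduced, jRGECO1a and empty virus at the same dose. Begin with eight tissues per arm, and match rig, age, pacing and bath Ca²⁺.

Look at the absolute forces, then calculate R, the deficient-to-repaired ratio of mean force, for each arm. If I = R(indicator) / R(empty virus) exceeds one, that points to masking. Obtain its confidence interval from the genotype-by-virus interaction on log force, adjusting for batch. Trust force from indicator tissues only when that interval rules out a meaningful shift and empty virus barely changes R.

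For this experiment, report 1 − R and the stress markers from the untransduced arm.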